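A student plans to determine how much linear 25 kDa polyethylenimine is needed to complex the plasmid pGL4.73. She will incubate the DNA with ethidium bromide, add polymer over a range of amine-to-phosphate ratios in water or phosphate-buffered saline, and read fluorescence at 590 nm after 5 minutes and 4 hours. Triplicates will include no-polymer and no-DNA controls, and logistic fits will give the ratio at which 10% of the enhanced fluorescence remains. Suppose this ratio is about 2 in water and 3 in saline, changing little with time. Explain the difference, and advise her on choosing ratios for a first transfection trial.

Ethidium displacement relies on double-stranded DNA and a ligand that binds strongly enough to expel the dye. A plasmid and long polyethylenimine meet both conditions. Ethidium is itself cationic and could compete, but changing the trial design would require roughly a twofold shift in the endpoint. At usual loadings, a rapidly exchanging monovalent dye is a weak opponent for a chain carrying hundreds of amines, and the stable readings argue against slow displacement.

The ratio counts all amines, although only some are protonated, so endpoints above one are expected. Saline screens the attraction and reduces the entropy gained by releasing counterions. Buffering near pH 7.4 also probably leaves the polymer less protonated than in water, while phosphate competes for its charges. More polymer is therefore needed.

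The values of about 2 in water and 3 in saline can be taken as practical complexation thresholds. Transfection usually benefits from excess polymer, so a sensible first trial uses ratios of 3, 6, 9 and 12, without dye, at a fixed DNA dose, measuring Renilla luciferase and viability. The best balance will probably lie around 6 to 9. Complexation time should be fixed at about 15 minutes, because particles can aggregate in saline without changing fluorescence.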